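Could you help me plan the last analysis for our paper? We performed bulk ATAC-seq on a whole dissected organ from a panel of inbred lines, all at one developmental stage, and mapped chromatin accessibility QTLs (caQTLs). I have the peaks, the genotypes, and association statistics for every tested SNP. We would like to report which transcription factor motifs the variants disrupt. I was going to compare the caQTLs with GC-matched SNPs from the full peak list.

Keep that comparison for broadly active factors, but also test within each cell type's open regions. A factor confined to one cell type affects few peaks, so unrelated caQTLs and nonfunctional motif matches dilute its signal. GC matching leaves that dilution intact.

First, find single-cell ATAC data for the same organ and stage. Other genotypes are fine, because the data only define regions. Derive a region set per cell type, keeping broadly open regions separate.

Next, take both your caQTLs and your tested, non-associated controls from inside each set. This matters most, because controls from elsewhere would make the cell type's normal motif content look like a genetic effect.

Score both alleles and call a motif altered if the scores differ by more than 2, trying nearby cutoffs too. Run Fisher's exact test on caQTL status against alteration, correct across all motif and set combinations, and group redundant motifs.

Evidence for the gain is limited, so compare with your pooled results and check that each hit's regions are open in cells expressing a candidate factor.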